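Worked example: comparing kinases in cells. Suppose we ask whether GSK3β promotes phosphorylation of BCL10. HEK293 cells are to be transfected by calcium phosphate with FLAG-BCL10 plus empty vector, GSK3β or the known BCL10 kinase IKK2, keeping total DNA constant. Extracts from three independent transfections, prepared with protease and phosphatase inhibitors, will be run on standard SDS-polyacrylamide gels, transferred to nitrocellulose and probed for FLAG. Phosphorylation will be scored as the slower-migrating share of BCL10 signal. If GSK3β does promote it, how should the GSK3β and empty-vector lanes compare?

Phosphorylation often slows a protein in SDS gels, and BCL10 is small enough, at roughly 30 kDa, for its phosphorylated forms to resolve as bands just above the main species. The FLAG antibody detects both shifted and unshifted protein, while phosphatase inhibitors preserve the difference during extraction. Scoring the shifted share within each lane also largely corrects for differences in transfection and loading.

The main interpretive risk is that slower bands represent another modification, since BCL10 can also be ubiquitinated. However, each ubiquitin adds about 8.5 kDa, producing widely spaced bands or a high smear, whereas phosphorylation typically gives a tight cluster near the parent band. To mislead, GSK3β would have to induce a substantial amount of some other modification with a similarly small shift. That is unlikely, and the IKK2 lane shows where phosphorylated BCL10 runs on the same gel. Collapse of the bands after phosphatase treatment would provide simple confirmation.

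If GSK3β promotes phosphorylation, its lane should show a larger slower-migrating share of FLAG-BCL10 than the empty-vector lane, seen as stronger or additional upper bands with proportionally less of the fastest form. The empty-vector lane should contain mostly unshifted protein, perhaps with some upper signal from endogenous kinases. The GSK3β lane should qualitatively resemble the IKK2 lane, although the pattern and extent need not match. This would support GSK3β promoting BCL10 phosphorylation in cells, without establishing that it phosphorylates BCL10 directly.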